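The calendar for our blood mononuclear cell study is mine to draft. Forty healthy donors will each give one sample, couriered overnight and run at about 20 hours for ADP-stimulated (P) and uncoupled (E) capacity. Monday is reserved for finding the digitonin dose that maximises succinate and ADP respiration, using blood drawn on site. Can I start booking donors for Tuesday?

That would commit every sample on the strength of a partial rehearsal. Whatever a rehearsal omits can go wrong without warning, and ours omits both the uncoupling and the wait.

In these cells, Monday's titration will be biphasic, and its maximum is too strong a dose, sending E below P by a mechanism nobody has established. Days of storage at room temperature make the cells more sensitive still, and an overnight wait might too. I'd be spending unrepeatable samples on falsely low E values.

I'll hold the bookings and schedule complete pilot runs on healthy blood that has also waited 20 hours. Separate chambers will get 2, 3, 4, 5 or 6 µg per million cells, with saturating complex I and II substrates. Too low a dose shortchanges P; too high a dose costs E first, then both. Donors can come once we have a dose that keeps both rates high and about equal.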